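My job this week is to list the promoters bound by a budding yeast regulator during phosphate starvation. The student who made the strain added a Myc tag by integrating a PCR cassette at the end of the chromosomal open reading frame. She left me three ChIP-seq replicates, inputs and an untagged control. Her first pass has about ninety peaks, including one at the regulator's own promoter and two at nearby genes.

The three local peaks make me stop and consider where the tagged protein comes from. Had she supplied it on a large genomic clone missing from the control, the gene and its neighbors would be present in extra copies. Their background could then survive subtraction, and I would shelve the clone's whole span, bringing peaks back only with something like motif support.

But her cassette just extends the existing gene. Both strains have the same number of copies of these promoters, so I have no interval to shelve.

I'll proceed normally. I'll call each replicate against input, compare with the untagged sample and keep the consistent, tag-dependent sites. Next I'll match summits to promoters, noting both genes wherever a promoter is divergent, and look for a motif across the complete set.

The three nearby peaks face the same cutoffs as the rest. If they pass, they go into the list and into any enrichment analysis. In the methods I'll state that the protein was tagged at its own chromosomal locus.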